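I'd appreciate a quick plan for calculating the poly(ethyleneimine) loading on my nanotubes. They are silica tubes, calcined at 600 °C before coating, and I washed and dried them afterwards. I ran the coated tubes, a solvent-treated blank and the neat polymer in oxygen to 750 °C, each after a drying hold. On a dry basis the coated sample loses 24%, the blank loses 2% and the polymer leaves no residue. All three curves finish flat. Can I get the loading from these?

Yes, the ordinary blank-corrected TGA calculation is suitable. It becomes misleading when the support can burn with its coating, as oxidized carbon nanotubes appear to do when they carry polyamines. Lost support is then mistaken for polymer, and nitrogen analysis is needed. Your tubes are calcined silica, which cannot burn, so that source of error is absent.

Use the mass at the end of the drying hold as the starting point, and read every curve at the same temperature on the final plateau. With L as the percentage lost over that interval, calculate:

Polymer wt% = 100 × (L_coated − L_blank)/(L_polymer − L_blank)

Your figures give 100 × (24 − 2)/(100 − 2), or about 22% polymer and 78% silica. The blank accounts for the small amount of water released as surface hydroxyl groups condense, and the flat endings are consistent with complete burnoff.

Repeat the run on separate portions to estimate the uncertainty, then report the loading with the atmosphere and temperature interval. You do not need another technique for this.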